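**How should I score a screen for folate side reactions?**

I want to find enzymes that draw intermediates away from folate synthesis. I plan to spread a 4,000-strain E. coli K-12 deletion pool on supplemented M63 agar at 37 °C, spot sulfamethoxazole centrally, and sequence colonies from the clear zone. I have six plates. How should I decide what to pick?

**Best answer**

Your readout depends on something becoming visible in cells that are struggling, while the obvious cue to look comes from cells that aren't. Whenever the vigorous set the deadline, the slow get counted as failures. Aged rat brain slices, for instance, seem poor at weakening their synapses four hours after cutting, yet nearly match younger adult slices by six.

Your lawn grows where drug is scarce. The mutants you want sit where it still partly inhibits them, so picking when the lawn looks finished would lose real pathway genes.

Sulfonamide-resistant colonies can need about a week, although 48 hours serves for other drug classes. Spread about ten million cells per 10 cm plate and photograph at two days, treating an empty zone as inconclusive. Pick on day seven, with parent-only plates of the same age to show the background. Sequence up to about 48 colonies per plate, and call a gene only when two separate colonies carry its deletion.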